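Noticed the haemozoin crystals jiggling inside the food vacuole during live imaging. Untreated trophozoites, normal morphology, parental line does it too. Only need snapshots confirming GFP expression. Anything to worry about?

No, that's normal. Haemozoin crystals move constantly inside the food vacuole of live trophozoites, and with normal morphology and the same behaviour in the parental line, you can go ahead with your snapshots.

A few things will make the GFP images convincing:

- Set the exposure on the GFP line, starting around 100 to 300 ms, then image the parent with identical acquisition and display settings. Autofluorescence around the food vacuole can otherwise pass for weak expression.
- Find and focus cells in transmitted light, then take the GFP image straight away. Prolonged blue illumination bleaches GFP and damages parasites.
- Use a fresh mount in warm medium, preferably without phenol red, and replace it after 15 to 20 minutes.
- If you add Hoechst to locate nuclei, about 1 µg/ml for ten minutes is enough. Capture that channel last, since UV is more damaging.

The movement may blur the pigment slightly in brightfield, which a shorter exposure will fix. If crystals that were moving stop during a session, take it as a hint that the slide is deteriorating and make another.

A handful of fields from each line, saved as raw files with matching brightfield images, should be plenty.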